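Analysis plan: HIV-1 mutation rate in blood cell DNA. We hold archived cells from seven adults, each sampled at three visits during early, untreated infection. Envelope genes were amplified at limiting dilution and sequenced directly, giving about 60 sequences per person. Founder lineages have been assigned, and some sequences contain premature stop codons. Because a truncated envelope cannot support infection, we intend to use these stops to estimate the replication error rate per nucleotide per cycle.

A raw tally would mix copying errors with host editing and could count one inherited mutation several times. Editing is likely to matter most, because APOBEC3-induced stops are common in cellular DNA.

1. We will first screen tryptophan codons for excess guanine-to-adenine changes in APOBEC3-preferred contexts. If editing is present, its target sites will receive their own rate and leave both the numerator and denominator of the main estimate. Repeats there will be merged only with evidence of common descent, such as shared linked mutations outside hotspots. Editing strikes the same sites independently, so automatic merging could discard half or more of those events.

2. At the remaining sites, we will compare each sequence with its founder consensus and record person, lineage, visit, position and substitution for every stop made by one base change.

3. We will pool each person's visits and count each combination of position and substitution once, giving N. Defective genomes can persist, so removing duplicates visit by visit is insufficient. Matches in different people, or clearly arising in different founder lineages, will count separately.

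4. We will sum the possible stop-creating substitutions over all scored sequences, including identical ones, to obtain T.

5. Assuming equally likely substitutions, we will calculate μ = 3N/T with an exact Poisson interval.

6. We will check the expected number of chance matching pairs per person, R × n(n−1)/2 × (μ/3)², for n sequences with R possible stop-creating substitutions each. It should be far below one. This check does not hold at hotspots.

7. We will list all repeats, give the unmerged rate as a sensitivity analysis, and examine stops shared by many people as possible hotspots or artifacts.

The main estimate may remain high because stops seen once can also be inherited. We will therefore compare it with an estimate from early sequence diversification.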